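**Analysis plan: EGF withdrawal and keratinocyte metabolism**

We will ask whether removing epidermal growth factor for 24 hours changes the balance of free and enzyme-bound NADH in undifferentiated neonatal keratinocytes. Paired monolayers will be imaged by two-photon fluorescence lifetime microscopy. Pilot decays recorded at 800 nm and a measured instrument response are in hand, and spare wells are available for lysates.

Amplitudes will not be read directly as free and bound NADH. Even undifferentiated keratinocytes contain abundant keratin, whose roughly 1.5 ns emission shares NADH's band, overlaps mitochondria, and can enter the slow component without spoiling the fit.

**Acquisition.** Because interference climbs steeply from about 780 nm, we will replace the pilot data using 720–750 nm excitation and 450–470 nm collection. We will first sweep 725–810 nm on NADH, keratin, their mixture, our cells, and fibroblasts. A rise toward 1.5 ns in keratinocytes but not fibroblasts will suggest keratin, and we will fix one wavelength below it.

**Outcome.** We will fit two exponentials convolved with the instrument response and compare distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), which still includes keratin. The ratio a₁/a₂ will be labeled apparent.

**Controls.** Immunoblots will test whether withdrawal changes keratin abundance. Keratin 14 silencing, against a non-targeting control, will probe residual interference. We will derive no correction factor, since silencing may itself alter metabolism.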